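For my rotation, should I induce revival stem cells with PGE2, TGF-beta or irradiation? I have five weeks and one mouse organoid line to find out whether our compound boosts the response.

I'd use PGE2, because it's quick, cheap and easy to titrate to a partial response that your compound can boost.

Spend two weeks expanding the line and testing 1 nM to 1 µM of the more stable 16,16-dimethyl PGE2, added two days after splitting. Read Clu and Ly6a by qPCR at 24 hours. Then run vehicle, compound, a half-maximal PGE2 dose and the combination on three separate passages, leaving a week to confirm by Sca1 flow. Start the compound a day after splitting and refresh it with the PGE2. YAP activity fades after roughly three days, so later dosing can miss a compound that sustains it, even though PGE2 still works. Don't score swelling, which largely reflects fluid secretion.

TGF-beta 1, titrated around 0.1 to 2 ng/ml, is your fallback if PGE2 fails or your compound targets that pathway. Leave out A83-01, which blocks it. Irradiation is best for asking about recovery from real injury, but optimizing dose and timing could consume your rotation.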